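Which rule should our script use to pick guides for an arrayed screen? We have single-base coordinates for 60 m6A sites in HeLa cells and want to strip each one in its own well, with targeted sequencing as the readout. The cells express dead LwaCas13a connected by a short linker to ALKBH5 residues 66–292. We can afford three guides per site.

**Best answer:** Most people would first borrow an offset from another Cas13 editor, leaving each adenosine unpaired because ALKBH5 prefers single-stranded RNA. With your fusion, that risks a plate of false negatives, since even a guide 3 nt away can fail. Make every spacer cover its methylated base. Call that base 0, take the reverse complement of a unique 28-nt window from −14 to +13, and add two shifted windows that still contain 0. Evidence for this tight boundary is thin, so pilot covering and flanking guides at a few sites before ordering everything.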